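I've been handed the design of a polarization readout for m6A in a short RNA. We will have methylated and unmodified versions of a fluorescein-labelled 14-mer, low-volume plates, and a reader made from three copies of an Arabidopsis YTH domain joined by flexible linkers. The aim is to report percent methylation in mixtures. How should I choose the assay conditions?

What catches my eye is the use of three binding units to sense one small mark. Only one can occupy the mark, while the others remain free to touch anything nearby. Such spare contacts can raise affinity for all comers and erode the preference. My extra YTH domains might fasten onto RNA phosphates, making unmodified probe read as methylated and squeezing the usable range.

I know this can happen with a DNA reader. Three MBD1 domains on GST can barely register methylation at 150 mM NaCl without competitor, probably owing to electrostatic binding, yet separate fully methylated from hemimethylated DNA at 400 mM with 1.5 µM protein. Even there, labs don't all agree, so I can only suspect it of my construct and must measure it.

The starting point for a GST-YTHDF1 domain is 0.75 µM in 250 mM NaCl, but a new construct needs its own optimization. I'll titrate mine to several micromolar against 15 nM of each RNA, in 20 mM HEPES, pH 7.4, at 150, 250, 400 and 500 mM NaCl. I want widely separated dissociation constants, with the m6A probe still close to saturation at the top. Then I'll fix the reader near their geometric mean and check that 0–100% mixtures respond linearly after 10–15 minutes.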